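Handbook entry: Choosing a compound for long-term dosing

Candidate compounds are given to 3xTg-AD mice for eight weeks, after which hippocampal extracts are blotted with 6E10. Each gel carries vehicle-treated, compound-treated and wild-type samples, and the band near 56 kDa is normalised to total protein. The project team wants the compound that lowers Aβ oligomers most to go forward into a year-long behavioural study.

1. Before ranking compounds, run lysate from a human tau transgenic lacking human APP, such as JNPL3, beside the samples. Tau-only brain can give a 6E10 band near 55 kDa, so a compound that lowers tau could appear to clear oligomers. Wild-type lanes cannot expose this because they lack both human proteins.
2. Match age, region and extraction, since these affect tau content. Include APP-only lysate and synthetic Aβ as positive references.
3. Probe a duplicate with secondary alone, because IgG heavy chain runs near 50 kDa.
4. Probe another for total human tau to compare position and amount. A blank control counts only if it contains at least as much tau as the samples.
5. If the tau-only lane has the band, withhold the matching band from the ranking. Do not subtract it, because expression differs between lines.
6. Identify the band before committing animals. Tau cross-reaction is an unconfirmed explanation resting on limited evidence, so compare tau depletion with mock depletion and test whether Aβ40 or Aβ42 end-specific antibodies recover it.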